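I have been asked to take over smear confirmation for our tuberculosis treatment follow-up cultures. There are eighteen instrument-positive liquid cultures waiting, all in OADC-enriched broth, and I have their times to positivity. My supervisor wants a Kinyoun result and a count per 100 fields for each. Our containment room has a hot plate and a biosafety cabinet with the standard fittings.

My counts will only mean something if the bacilli stay on the glass. I could just use the hot plate, but heat-fixed broth washes off readily, albumin and all, and I would be recording losses as low counts or negatives.

What I need is UV-C after the heat. OADC already provides about 0.5% albumin, which the light turns into an adhesive, so I needn't add anything or centrifuge. I'll spread 40 µL across 1 cm, dry it completely and heat it at 65°C for 2 hours. A crosslinker would then take about 10 minutes, but I'll have to use the germicidal lamp, with the cabinet closed and the smears bare and facing up, for at least 4 hours. They may still be infectious afterward.

I don't know this lamp's strength. I'll first try 4, 8 and 16 hours in triplicate from one culture, giving each slide a partner under dark paper. Haze won't prove success, since medium alone leaves it. I'll count coded slides at 1,000×, include a broth blank, and adopt the shortest exposure giving plentiful, well-stained rods.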